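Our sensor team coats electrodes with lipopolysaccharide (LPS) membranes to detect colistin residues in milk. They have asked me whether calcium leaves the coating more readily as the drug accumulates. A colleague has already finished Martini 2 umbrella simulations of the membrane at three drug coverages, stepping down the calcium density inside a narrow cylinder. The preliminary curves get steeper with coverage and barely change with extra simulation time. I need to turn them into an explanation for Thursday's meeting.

I could say that colistin makes calcium harder to remove, but a frozen patch could also give steep, steady curves. In Martini 2, calcium depletion can solidify the LPS headgroup region, water and all. More colistin means less depletion is needed, so the trend might be backward.

Mobility therefore comes first. From an equally long final stretch of every window, I'll make separate time-averaged lateral maps of calcium, core sugars and headgroup water. Moving beads smear out and stuck ones leave dots. Water is my best indicator, given how sluggish LPS normally is.

On those frames I'll compute each lipid A phosphate's fluctuation, √⟨|x − ⟨x⟩|²⟩, and plot the average against calcium density. A drop from the unbiased, drug-free level, together with dotted maps, locates each onset.

Only densities where all three coverages remain mobile go into my comparison. If none qualify, or steepness follows freezing, I'll say we cannot separate the two effects. The evidence that this freezing is artificial is limited, so I'll request atomistic runs with and without drug and examine them identically.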